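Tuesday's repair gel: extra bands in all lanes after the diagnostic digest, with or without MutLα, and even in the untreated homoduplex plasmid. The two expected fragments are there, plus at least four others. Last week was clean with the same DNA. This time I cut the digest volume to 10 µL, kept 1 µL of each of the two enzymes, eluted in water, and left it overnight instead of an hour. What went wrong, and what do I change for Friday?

This is almost certainly star activity. Enzymes usually come in 50% glycerol, so 2 µL in 10 µL gave you 10%, twice the usual limit, and the overnight incubation gave them time to cut near-matching sites. That is why the homoduplex has the extra bands too. Eluting in water is fine, provided the digest still had 1× buffer.

For Friday, go back to last week's conditions:

- Digest in at least 20 µL with 0.5 µL of each enzyme, keeping their combined volume below 10% of the total. About 5 units of each is plenty for a few hundred nanograms.
- Incubate for one hour, then stop with EDTA and SDS loading dye. If you have to leave, freeze the stopped digests.
- Use high-fidelity versions of the enzymes if you have them.

To check beforehand, digest the homoduplex for an hour under these conditions, with each enzyme alone and both together. If extra bands persist, replace the enzyme responsible, or the buffer and water if all lanes are affected. If you ethanol precipitate or use columns, dry off the ethanol well, since it also promotes star activity.

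If you shrank the volume to fit the wells, use a wider comb or precipitate after digestion. I wouldn't quantify Tuesday's gel, because the extra cuts will have taken signal from your diagnostic fragments.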